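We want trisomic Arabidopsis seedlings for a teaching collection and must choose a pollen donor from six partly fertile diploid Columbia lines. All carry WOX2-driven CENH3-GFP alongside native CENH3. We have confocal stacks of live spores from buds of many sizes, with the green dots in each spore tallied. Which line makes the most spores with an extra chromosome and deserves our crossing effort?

The ranking depends on what produces a dot:

Dots = visibly labeled centromeres − dots lost to merging + autofluorescent dots.

From meiosis until the mid-uninucleate stage, the last term is typically one, even without a transgene. WOX2-driven labeling appears only at the late uninucleate stage, so younger spores can score one whatever their chromosome number. Pooled tallies therefore partly rank your lines by bud age. Later, mitotic doublets, diffuse vegetative labeling and condensed nuclei spoil counting.

In late uninucleate spores, the equation reduces to chromosomes minus merging losses. Six dots then provide good evidence of gain.

Rescore only enlarged, vacuolate spores with one decondensed nucleus and no doublets. Use whole-nucleus stacks, aiming for three replicates of at least 100 spores per line. Rank donors by their six-dot fraction against a normal diploid reporter, remembering that transmission to seedlings needs separate confirmation.

Results differ between labs, so first image reporter and nontransgenic bud series with identical settings. Check that the control dot has gone at the stage you score.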